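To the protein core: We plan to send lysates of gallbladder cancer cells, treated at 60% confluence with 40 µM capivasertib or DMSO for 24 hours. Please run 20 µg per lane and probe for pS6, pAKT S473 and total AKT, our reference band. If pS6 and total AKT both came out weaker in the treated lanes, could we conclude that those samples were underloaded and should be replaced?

Not from those bands, because your standard for a normal sample could be altered by the condition you want to detect. When that happens, a real effect can be corrected away. Ecologists meet this when they score a bat's torpor against its skin temperature just before flight: at cool sites that reading can be cold too, and torpor goes uncounted.

Your equivalent of the preflight reading is total AKT. If it drops along with pS6, true inhibition looks like a light lane, and you throw away a good experiment.

A day of capivasertib at this dose can indeed lower total AKT in gallbladder cancer cells. We suggest judging loading by a total protein stain, and passing evenly loaded samples whose pS6 is below vehicle, confirmed with pPRAS40. Reduced AKT should be acceptable but optional. If everything fades, suspect underloading, degradation or cell death. Please send about three independent pilots first, to set the limits and the expected direction of pAKT, which usually rises but doesn't in every setting.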